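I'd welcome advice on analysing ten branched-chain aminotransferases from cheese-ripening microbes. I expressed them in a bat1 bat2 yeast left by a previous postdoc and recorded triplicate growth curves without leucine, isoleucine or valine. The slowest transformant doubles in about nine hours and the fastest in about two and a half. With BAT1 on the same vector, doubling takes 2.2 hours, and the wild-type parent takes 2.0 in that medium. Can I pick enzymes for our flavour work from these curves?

Yes, you can rank them as they stand. The risk with a handed-down knockout is that some unrelated defect holds all the transformants to one slow rate and hides the differences between enzymes. In such a strain, the native gene also falls far short of wild type. Your BAT1 strain reaches 2.0/2.2, or about 90 percent, of the parent's growth rate, and your candidates are well separated. Remaking the deletions would gain you nothing.

For each culture, fit the exponential part of ln(OD) against time. Average the three slopes, divide by the BAT1 average, and sort the ten genes by that ratio. Count differences within the replicate scatter as ties, and use activity assays on extracts if you need to separate close leaders.

Then measure the flavour compounds and unwanted by-products from the strains that grow acceptably, because the quickest may not have the profile you want. If you later change copy number, confirm the order at that expression level.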